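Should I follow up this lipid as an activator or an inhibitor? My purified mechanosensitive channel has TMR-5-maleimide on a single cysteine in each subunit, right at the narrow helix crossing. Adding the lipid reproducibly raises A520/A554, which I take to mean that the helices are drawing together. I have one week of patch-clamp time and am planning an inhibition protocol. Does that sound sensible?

**Best answer:** Keep activation on the table. Nearly linkerless rhodamines need room to align, so opening can increase their stacked 520 nm band. Evidence for this is limited, so check a known opener.

Measure fluorescence anisotropy with and without lipid, at roughly 0.05 and 0.5 dye per subunit. Neighboring dyes exchange energy (homo-FRET), lowering anisotropy. If lipid raises the heavily labeled sample's value while the sparse value and both lifetimes hold steady, the sites are separating, and you should test activation. A fall, with the same controls, supports your inhibition protocol.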